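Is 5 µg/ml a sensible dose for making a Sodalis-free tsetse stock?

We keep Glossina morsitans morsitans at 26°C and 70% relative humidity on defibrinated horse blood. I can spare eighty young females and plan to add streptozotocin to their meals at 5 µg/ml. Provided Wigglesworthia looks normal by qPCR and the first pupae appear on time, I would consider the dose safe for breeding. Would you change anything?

Cut the dose to 0.5 µg/ml and include it in every meal. That keeps females productive and gives fertile, Sodalis-free offspring. Your proposed dose lies in the 2.5–20 µg/ml range, where ovaries atrophy and deposition ceases after the first cycle. Both of your checks could pass, since Wigglesworthia density stays normal and a female may still deliver one larva.

To assess fertility, keep an untreated cage and compare larvae per surviving female through the second cycle or longer.

One schedule that works is to feed three days a week from emergence, mate on day three or four, and carry on dosing throughout reproduction. Save every pupa, labelled by cycle. At this dose, clearance is judged in the progeny, so test them by qPCR and microaerophilic culture, with untreated flies as positives. Also check their Wigglesworthia and Wolbachia copies per host genome against controls of equal age.

Then found your stock by intercrossing the cleared cohorts without the drug, and retest it every two weeks.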